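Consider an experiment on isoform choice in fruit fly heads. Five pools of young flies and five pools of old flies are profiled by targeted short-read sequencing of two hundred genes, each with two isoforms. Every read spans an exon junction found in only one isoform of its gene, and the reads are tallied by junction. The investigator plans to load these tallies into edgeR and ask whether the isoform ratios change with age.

The plan is sound. Extra quantification variance appears when reads could come from several isoforms. Dividing counts by their resampling overdispersion then benefits edgeR, limma and DEXSeq, does little for DRIMSeq, and degrades rankings in satuRn, which needs raw estimates. Here every read identifies its isoform, so nothing needs dividing. Filter and normalize the tallies, then apply glmQLFit and diffSplice (edgeR 4.6 onward), which generally outperforms satuRn at five replicates. Because experience varies between laboratories, confirm that t-test P-values are evenly spread apart from a peak near zero.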